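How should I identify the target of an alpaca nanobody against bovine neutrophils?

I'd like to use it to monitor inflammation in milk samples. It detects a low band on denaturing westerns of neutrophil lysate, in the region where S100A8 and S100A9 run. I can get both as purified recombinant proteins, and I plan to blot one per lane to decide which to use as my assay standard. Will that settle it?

It will if one reacts, but two blank lanes wouldn't exclude them. S100A8 and S100A9 form a heterodimer, calprotectin, and a western band doesn't guarantee that one chain suffices for binding. The nanobody chromatibody gives a histone-sized band on denaturing blots, yet binds H2A–H2B and neither histone alone, as ELISA reproducibly shows. Perhaps those histones overlap and reassociate on the membrane, though leaching and rebinding could also explain it.

I would do the following.

1. Run S100A8, S100A9, assembled calprotectin and your original lysate on one gel. Load the same amount of each subunit in its single and paired lanes.
2. If you can't obtain the complex, start with an equimolar mixture. Use the gel conditions that gave your band, so that any overlap is retained.
3. Probe the whole membrane together, making sure that the lysate band appears.
4. If only the pair reacts, do an overlay. Blot each subunit, incubate duplicate strips with soluble partner or buffer, wash and probe. Look for signal that appears only when the two proteins meet.
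5. Follow that with an ELISA, coating each subunit and the assembled complex at 10 µg/ml. You will need real complex for this step.

Can you count on the paired lane to reveal a calprotectin binder? You can't. The blot precedent is a single histone nanobody, judged from images without measurement. It hasn't been established for other complexes or for partners that run well apart, and simple mixing may not replace assembly. Your own side-by-side comparison is the check.

If one subunit reacts alone, no partner is needed and you can start with it as your standard. If all purified lanes are blank, try a native binding assay before chasing modifications or other proteins. If only the pair reacts and both confirmations agree, call the target calprotectin and use the assembled complex as your standard.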